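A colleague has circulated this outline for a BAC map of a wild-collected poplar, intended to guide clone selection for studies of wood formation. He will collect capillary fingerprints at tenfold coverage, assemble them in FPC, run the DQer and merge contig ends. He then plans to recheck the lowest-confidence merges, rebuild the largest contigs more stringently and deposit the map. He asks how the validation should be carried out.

The assembly steps can stay, but validation needs positional evidence independent of the fingerprints. In heterozygous grapevine, contigs spanning two chromosomes can arise during the initial build and first DQing rounds, where a merge review never looks. The DQer only raises stringency, which strongly matching clones tolerate, and most of those chimeras remain whole at 1e-60. Poplar should be checked for the same risk, as both proposed tests could pass a faulty contig.

I suggest these revisions.

1. Archive the build before end-merging. Tabulate each contig's size and its questionable (Q) clones as a fraction of all its clones after DQing.
2. Gather mapped markers or BAC end reads. For reads, mask repeats and search the poplar reference, retaining matches with 90% identity across 80% of the read and fewer than 5 hits. Accept a clone when both ends are consistently oriented and under 300 kbp apart.
3. Score a contig as chimeric if a minimum of two clones anchor to one chromosome and a minimum of two more to another. A single dissenting clone is insufficient. Describe this in the deposit as a screen for joins between chromosomes, since it cannot see those within one.
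4. Test Q fraction before using it. Grapevine chimeras often carry a fifth or more Q clones, but results across labs are mixed. Compare chimera frequency in contigs at or above 20% with that in low-Q contigs of comparable size and anchor count. A few chimeras won't decide the matter.
5. Where high-Q contigs clearly fail more often, try inspecting from the highest fraction downward. Otherwise, spread the anchor screen over the whole map.
6. Locate every false join in the archived build, and direct further auditing at the stage responsible.
7. Retain Q-rich contigs whose anchors follow one continuous region throughout. Rebuild confirmed chimeras at 1e-60, break any that persist according to their anchors, and deposit the pieces after verifying that each maps to one place.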